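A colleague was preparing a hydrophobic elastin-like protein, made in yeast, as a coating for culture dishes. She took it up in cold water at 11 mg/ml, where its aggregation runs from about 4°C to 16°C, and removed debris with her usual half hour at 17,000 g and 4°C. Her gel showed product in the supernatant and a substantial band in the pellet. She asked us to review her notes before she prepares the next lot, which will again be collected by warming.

The natural first move is to add urea to keep the product dissolved. That can defeat the collection step, since at 4 M the protein may fail to aggregate even at 50°C. She should change the timer first.

Her spin sits at the beginning of a broad transition. Most of the protein is probably still dissolved, while a long run gives early aggregates time to settle and may warm the tube. Half an hour can cost about a third of the product, and a 2-minute spin may roughly halve that loss. Evidence for these amounts is limited to one construct, so she needs her own check.

We recommend spinning equal aliquots in water for 2, 5, 10 and 30 minutes and noting each final temperature. She should measure the product bands by densitometry, correct for dilution and fraction volume, and calculate pellet/(pellet + supernatant). The earliest time that removes the contaminants becomes her setting. She can then leave the supernatant at room temperature for 30 minutes and harvest with a 20-minute spin at 25°C.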